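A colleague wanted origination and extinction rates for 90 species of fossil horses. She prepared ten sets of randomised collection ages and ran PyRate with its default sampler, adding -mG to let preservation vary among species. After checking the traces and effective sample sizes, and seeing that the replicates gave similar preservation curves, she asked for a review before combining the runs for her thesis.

She can combine the runs and keep -mG.

That option deserves a second look when a dataset holds thousands of taxa and origination and extinction times are estimated by Gibbs sampling. Together, Gibbs sampling and Gamma-distributed preservation differences can produce false convergence, probably through poor mixing. Each chain appears stable while the replicates give very different preservation rates. The remedy there is to drop -mG, after which Gibbs estimates closely match those of Metropolis-Hastings.

Her analysis, however, used the default sampler, which is Metropolis-Hastings, on a modest number of species. The troublesome combination is absent. She has also made the ordinary checks, both within each chain and across replicates. Removing -mG would discard a reasonable description of the horse record, in which some species were more likely to be preserved than others, and would gain her nothing in reliability.

She should discard the burn-in, pool the ten posterior samples and report the rates with their credible intervals. Her methods section should name the sampler and the preservation model.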